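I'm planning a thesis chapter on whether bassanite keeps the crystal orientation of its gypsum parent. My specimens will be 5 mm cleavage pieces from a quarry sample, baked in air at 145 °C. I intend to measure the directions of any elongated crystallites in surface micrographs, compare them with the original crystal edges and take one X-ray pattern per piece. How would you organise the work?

I would build the chapter around material that you grind before baking. Large pieces can carry neatly parallel needles while their bassanite shows no bulk orientation. Your angles could then overstate the alignment, and your X-ray patterns could miss local inheritance. That behaviour is established for one pure natural gypsum, so watch for it in your quarry sample.

Reduce a spare piece to micrometre grains and give it 1 hour at 130 °C. Collect the fraction below 35 µm, disperse it in absolute ethanol with 20 seconds of sonication and drop it onto carbon-coated grids. In several grains, record electron diffraction from a region about 400 nm wide.

The beam itself decomposes bassanite, so stop by about 3,400 electrons/Å² at 200 kV. Calcium oxide rings disqualify a pattern, as does loss of the weak odd-l h0l reflections down [010].

Naming an orientation relationship would require indexing an individual grain both before and after it converts. Without that, present any single-crystal bassanite patterns as evidence favouring inheritance in fine grains, and use your micrographs to describe surface geometry.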